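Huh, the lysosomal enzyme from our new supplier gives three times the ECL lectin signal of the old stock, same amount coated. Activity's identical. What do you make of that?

My bet is that the new enzyme is less sialylated. ECL binds terminal galactose on LacNAc, which sialic acid masks, so a modest loss of capping can triple the signal without touching catalysis. It could also carry more complex glycans overall, perhaps from a different host, or simply coat better.

I'd check in this order:

1. Probe both coated stocks with an antibody against the enzyme. Equal protein added doesn't mean equal protein bound, especially if one formulation contains detergent or carrier. If they differ, match the buffers or normalise to the antibody signal.
2. Treat both with broad-specificity neuraminidase and repeat ECL over a dilution series. If the signals converge, sialylation explains it. A remaining gap suggests more galactosylated glycan or a contaminant. Include 200 mM lactose in control wells to confirm that the lectin's sugar-binding site is involved.
3. If the gap remains, run an ECL blot beside a stained gel to see whether the signal belongs to the enzyme band.

Ask the supplier about the host, formulation and glycan data too, and fall back on released glycan analysis if it's still unclear. If the host is yeast, ECL may be binding mannose-rich enzyme that has no galactose. That isn't seen consistently, so check whether β1-4-galactosidase removes the signal before calling it galactose.

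For use as an in vitro reagent, carry on. For cells or animals, compare uptake before switching, with and without 5 mM mannose-6-phosphate if that's its route of entry, since ECL says nothing about phosphorylation. Exposed galactose can also speed liver clearance.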